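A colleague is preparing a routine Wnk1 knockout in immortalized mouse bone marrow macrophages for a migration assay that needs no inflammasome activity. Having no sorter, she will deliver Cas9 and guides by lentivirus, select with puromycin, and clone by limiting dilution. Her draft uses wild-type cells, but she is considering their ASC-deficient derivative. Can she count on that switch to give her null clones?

Yes, given ordinary editing efficiency. The draft as written would leave her with only wild-type and heterozygous clones, because Wnk1 nulls are not recovered from these macrophages while the NLRP3 inflammasome is intact. Drug selection and limiting dilution do not remove that barrier. Loss of ASC does, as does loss of NLRP3 or caspase-1, and roughly a fifth of clones are then null. Her assay can spare the inflammasome, so she should switch parents, screen 18–36 clones, and confirm the knockouts by sequencing and immunoblotting.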